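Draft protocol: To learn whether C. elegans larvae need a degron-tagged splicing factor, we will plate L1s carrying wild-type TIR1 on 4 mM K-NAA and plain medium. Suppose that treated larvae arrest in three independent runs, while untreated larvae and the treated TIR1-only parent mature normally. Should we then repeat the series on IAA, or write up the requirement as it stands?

Comments: Auxin toxicity is the obvious objection, but a healthy parent at the same dose answers it.

The design does rely on just one of two related inducers. Such compounds can give different phenotypes, so an uneventful result with one may conceal a real need for the protein. With IAA and K-NAA, the unexplained difference can be as large as arrest versus none.

That mistake requires a negative result, however, and yours would be positive. Reproducible arrest on either auxin, with healthy controls, indicates a requirement, and normal growth on IAA could not cancel it. Take the second course.

1. Score at least 100 synchronized animals per condition daily.
2. Continue to day four to distinguish arrest from delay.
3. Report the requirement, giving the auxin, dose, arrest stage and percentage.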